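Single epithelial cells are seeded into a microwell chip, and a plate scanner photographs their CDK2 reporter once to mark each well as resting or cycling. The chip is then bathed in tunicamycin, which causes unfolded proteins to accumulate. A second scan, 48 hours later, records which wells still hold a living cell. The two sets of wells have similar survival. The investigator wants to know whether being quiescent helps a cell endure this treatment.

Question 1. Why might these scans miss protection?

Stress can turn many cycling cells quiescent between scans. Their improved survival raises the cycling wells' average, narrowing the gap.

Question 2. What should replace them?

Scan CDK2 repeatedly throughout exposure, and compare already quiescent, converting and continuously cycling lineages separately. Because conversion requires surviving, also compare onward from a fixed time after most conversions.

Question 3. What independent check helps?

Load p21-knockout cells, which lack spontaneous quiescence. Poorer survival than wild type, beyond any difference in vehicle, supports protection without proving it.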